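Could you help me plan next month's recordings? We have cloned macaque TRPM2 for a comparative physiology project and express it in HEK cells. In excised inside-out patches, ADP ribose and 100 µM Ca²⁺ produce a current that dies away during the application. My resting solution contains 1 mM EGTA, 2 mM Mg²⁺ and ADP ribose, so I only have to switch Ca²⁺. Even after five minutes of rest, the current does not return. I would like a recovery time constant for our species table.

Flat recovery curves can arise when an inactivated channel keeps hold of the Ca²⁺ that drove it into that state. EGTA at 1 mM leaves approximately 1 nM free, and that appears sufficient to keep human TRPM2 inactivated. The relation is rate ≈ k₀/(1 + [Ca²⁺]/K), where k₀ is the rate at zero Ca²⁺ and K is the apparent dissociation constant of the inactivated state. Activation by micromolar Ca²⁺ does not tell you how low to go. Whether macaque channels behave likewise needs testing.

1. Replace the resting solution, which is the change that matters most. Use 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, titrated to pH 7.1 with NaOH. This chelator gives low picomolar Ca²⁺. Drop your Mg²⁺, because it competes for CDTA, and your ADP ribose, because it stabilizes the trapped state.
2. If you must use another chelator, multiply its apparent dissociation constant by the ratio of contaminating Ca²⁺ to unbound chelator to estimate free Ca²⁺. Levels between low picomolar and 1 nM are untested.
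3. Put 1 mM EGTA in the pipette. Supplement all baths with 10 µM dioctanoyl-PIP₂ against lipid loss and 200 µM AMP against endogenous TRPM4-like currents.
4. Drive inactivation with 32 µM ADP ribose and about 110 µM free Ca²⁺.
5. Wash for ten seconds to several minutes, testing sparingly with fast 1–2 s agonist applications. Each test can quickly inactivate what you have regained.
6. Fit normalized peak current against summed wash time, omitting the tests. Tabulate the plateau beside the time constant, because recovery may be incomplete.
7. On one patch, run an EGTA wash and then an equally long CDTA wash, both without ADP ribose. Trapping is supported if only CDTA restores current. If EGTA works, just use it. Include zebrafish TRPM2 as a positive control.

Note in your table that the Ca²⁺ level is calculated from 25 °C constants and lies far below cellular levels. Even the human evidence is qualitative, and CDTA may remove structural metals too.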